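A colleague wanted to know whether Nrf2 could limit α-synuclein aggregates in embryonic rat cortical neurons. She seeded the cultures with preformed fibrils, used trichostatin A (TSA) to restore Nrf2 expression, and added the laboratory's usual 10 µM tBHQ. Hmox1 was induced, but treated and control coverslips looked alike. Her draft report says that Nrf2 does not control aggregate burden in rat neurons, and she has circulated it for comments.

An Nrf2 activator can turn on the expected genes while also stressing the neuron. In mouse cortical neurons, tBHQ begins inducing Jun and causing death at about 10 µM, and higher doses deplete glutathione. Since oxidative stress encourages aggregation, the compound may undo what Nrf2 achieves. That mechanism is unproven, but her result cannot yet distinguish an ineffective pathway from an unsuitable drug.

The most important revision is to choose the activator by how much stress it causes for the same Nrf2 activation.

1. Prepare rat astrocytes and astrocyte-free rat neurons separately. Treat each for 8 hours with vehicle, 1, 10 or 50 µM tBHQ, or 5, 50 or 250 nM CDDO-TFEA.
2. Quantify Srxn1 by qPCR in the astrocytes, because neurons with repressed Nrf2 will not respond.
3. Quantify Jun in the neurons, and count survivors in sister wells at 24–48 hours.
4. Pair doses with similar Srxn1 induction, and choose an effective one with no Jun rise or cell loss. In mouse cells, 250 nM CDDO-TFEA activates about as strongly as 50 µM tBHQ without those harms. It is also an electrophile, so she must establish its window in rat cells.
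5. Give seeded neurons 1 µM TSA for 8 hours, then the chosen activator for 24 hours. Verify that TSA raises Nrf2 mRNA and that the pair induces Hmox1 and Nqo1.
6. Include each drug alone and the pair in Nrf2-knockout neurons. None of these should lower α-synuclein.
7. Score aggregates, phospho-Ser129 and Triton-insoluble α-synuclein, which should fall together. Soluble monomer and synaptic protein should be preserved.

A drop in staining of about half is the expectation for mouse cultures, and rat cultures may differ. If no clean dose exists, she can direct dCas9-VP64 and MS2-p65 to the rat Nrf2 promoter with three MS2-tagged guides, reading out after about four days with the same knockout control. For now, her report should say only that this drug pairing had no detectable effect.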